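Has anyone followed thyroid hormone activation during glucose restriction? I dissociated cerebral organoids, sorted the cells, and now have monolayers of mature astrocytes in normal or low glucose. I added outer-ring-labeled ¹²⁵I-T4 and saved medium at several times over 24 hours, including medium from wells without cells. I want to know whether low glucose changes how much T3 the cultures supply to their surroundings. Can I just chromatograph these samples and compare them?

The usual approach is to count labeled T3 in the medium, and its weakness is that it misses any product that stays inside cells or is destroyed. That matters in precursor-rich cerebral organoids around day 20, where medium can be negative despite active deiodinase-2, possibly because precursors retain T3. Those call for sonicates, with unlabeled T3 added to compete for deiodinase-3.

Your cells, however, are mature astrocytes, which export T3. Go ahead with the samples you have.

Separate T3 from T4 and iodide, and subtract the T3 fraction of counts in the matching cell-free well. Multiply the remainder by the total pmol of T4 supplied, then by two, because half the converted tracer loses its label as iodide. Plot this amount against time, allowing for any volume you withdrew, and divide the slope of the linear portion by cell protein. Compare glucose conditions at the same T4 concentration across independent cultures.

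This gives net T3 release by living cells, which is what you asked about. Breaking them open would instead tell you their enzyme capacity.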